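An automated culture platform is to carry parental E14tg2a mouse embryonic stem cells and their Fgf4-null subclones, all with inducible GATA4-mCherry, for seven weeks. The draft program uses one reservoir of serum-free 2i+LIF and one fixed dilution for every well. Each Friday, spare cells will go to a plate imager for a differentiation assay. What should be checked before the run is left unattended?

**Fault to prevent: mutant wells thin out over successive passages.**

Bench experience with these lines is that cells lacking FGF4 proliferate much more slowly during prolonged serum-free 2i+LIF culture, even though the medium already inhibits MEK. A dilution that suits the parent can therefore remove mutant cells faster than they are replaced.

**Change the medium.** Add a reservoir of N2B27 containing 1 µM PD0325901, 3 µM CHIR99021, 10 ng/ml LIF and 10% fetal bovine serum, and coat the plates with fibronectin. This recipe works for maintenance, although it has not been shown to beat other options.

**Change the dilution.** For each line, divide cells harvested by cells seeded to get F. Never let the platform split more thinly than 1:F, and freeze backups early.

**Match the controls.** Serum effects may outlast its removal, so parental wells destined for imaging need the same exposure. Program both genotypes to draw from the serum reservoir from the first day, and switch their assay wells to serum-free medium at least one day before each experiment.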